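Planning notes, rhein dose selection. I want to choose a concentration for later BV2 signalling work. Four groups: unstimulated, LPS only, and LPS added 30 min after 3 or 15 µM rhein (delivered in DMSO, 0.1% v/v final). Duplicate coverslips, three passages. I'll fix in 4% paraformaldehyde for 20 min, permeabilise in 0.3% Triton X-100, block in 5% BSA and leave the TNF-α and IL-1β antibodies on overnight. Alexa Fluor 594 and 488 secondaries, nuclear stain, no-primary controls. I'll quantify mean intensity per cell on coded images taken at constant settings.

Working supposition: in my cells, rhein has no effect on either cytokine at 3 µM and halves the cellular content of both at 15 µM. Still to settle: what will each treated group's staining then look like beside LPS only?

Quantitative immunofluorescence was developed for fixed cells whose treatments add no light of their own, so that intensity follows retained antigen. Rhein is a coloured, weakly fluorescent anthraquinone and could in principle add to the green channel. To conceal a halving, however, it would have to rival half the specific Alexa Fluor signal. It has no amine for paraformaldehyde to anchor, and Triton, albumin blocking, overnight incubation and washing should remove nearly all of it. The treated cells should therefore meet the method's assumption, which no-primary coverslips from the 15 µM group can confirm.

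DMSO can alter inflammatory responses, but at 0.1% its effect is unlikely to approach twofold. Both rhein groups receive the same amount, and adding it to the comparison groups is sensible. Secretion is another consideration, since TNF-α leaves cells quickly and staining need not track release. The supposition concerns cellular content, though, which is what the stain measures, including pro-IL-1β if the antibody recognises it.

The 3 µM group should therefore look like LPS only in both channels. The 15 µM group should be visibly dimmer for both cytokines, at roughly half the mean intensity per cell after background subtraction, provided that the images are unsaturated. Raw intensities will fall somewhat less. On this supposition, 15 µM is the concentration to carry forward.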